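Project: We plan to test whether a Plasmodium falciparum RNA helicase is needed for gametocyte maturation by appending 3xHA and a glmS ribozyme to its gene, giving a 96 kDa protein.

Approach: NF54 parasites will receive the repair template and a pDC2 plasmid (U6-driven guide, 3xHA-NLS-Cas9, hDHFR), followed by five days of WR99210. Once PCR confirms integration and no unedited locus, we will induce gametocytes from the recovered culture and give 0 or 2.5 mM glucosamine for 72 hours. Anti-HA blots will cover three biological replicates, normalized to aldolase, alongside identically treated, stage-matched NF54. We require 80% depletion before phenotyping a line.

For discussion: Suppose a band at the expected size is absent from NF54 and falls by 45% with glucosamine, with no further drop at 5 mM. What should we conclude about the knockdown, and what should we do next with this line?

The lack of any further drop at 5 mM tells us that glucosamine supply is probably not limiting. Going higher would risk impairing gametocyte development, the very thing we want to score. The ribozyme may simply have reached its limit, or helicase made before treatment may outlast 72 hours. But we would see the same plateau if part of the band came from a protein that glmS does not control.

Unedited parasites cannot supply that signal, since PCR finds none and their helicase would have no tag. Ordinary antibody cross-reaction is unlikely because NF54 lacks the band, and stage matching limits developmental differences. However, NF54 also never received pDC2, and our Cas9 carries the same 3xHA tag as the helicase. Ending WR99210 after five days does not guarantee plasmid loss, and we are inducing from an uncloned culture. Intact Cas9 runs at 160 kDa or above, but a tagged breakdown product could run near 96 kDa. It would be absent from NF54, insensitive to the ribozyme and reproducible across all three replicates.

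That could change our verdict. If such a fragment supplied half of the untreated signal, a 90% helicase knockdown would read as exactly 45%. Longer treatment might help with a stable helicase, but it would not remove this background. We cannot say that a fragment is the likelier explanation, since partial glmS knockdown is entirely plausible, but it is a real enough risk that we should not discard the line.

We should therefore conclude only that the HA signal falls by 45%, with helicase depletion still unknown. We will hold off phenotyping, clone the line by limiting dilution without drug, and choose edited clones that are negative for the plasmid by PCR and still make gametocytes. We will then repeat the 72-hour comparison at 0 and 2.5 mM. If those clones reach 80% depletion, we proceed. If they stay near 45%, the knockdown really is inadequate under our conditions and we move to another conditional system.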